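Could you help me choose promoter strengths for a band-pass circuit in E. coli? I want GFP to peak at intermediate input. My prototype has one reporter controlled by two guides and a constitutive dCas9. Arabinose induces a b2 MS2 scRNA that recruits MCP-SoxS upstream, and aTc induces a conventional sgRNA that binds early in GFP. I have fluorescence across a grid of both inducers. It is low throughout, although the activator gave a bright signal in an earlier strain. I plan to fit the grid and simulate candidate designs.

Most people would fit one activation curve and one repression curve, multiply them and search for a peak. That assumes the guides act independently, and yours may not. A conventional sgRNA appears to take dCas9 much more readily than an scRNA, so even leaked sgRNA could be flattening your grid. The fit would wrongly blame a weak activator.

At equilibrium, the share of dCas9 holding the activator is roughly Ka·A/(1 + Ka·A + Kr·R). A and R are the free activating and repressing guide concentrations, and Ka and Kr are their affinities. If Kr is far larger, a little R is enough to displace the activator. That difference has been inferred rather than measured, and other groups' findings vary, so include the controls below.

1. Move the repressing spacer onto the b2 scaffold with one 3′ MS2 hairpin. This matters most. Keep its site inside GFP, where recruiting SoxS does not prevent repression, and keep the activating site about 81 bases before the transcription start.
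2. Supply MCP-SoxS for both guides. Watch the baseline, because modelling suggests that extra MCP-SoxS raises background along with activation.
3. Use tight promoters and moderate induction, since matched guides can also fill all the dCas9.
4. Measure GFP with neither inducer, each separately and both. Confirm that your downstream site represses.
5. Repeat with a reporter lacking the repression site. Adding aTc should now leave activation unchanged. If it falls, reduce repressor expression and recheck repression.
6. Compare the two reporters without aTc. Weak activation only when the site is present points to leak, which calls for a tighter promoter.
7. Collect a fresh grid, fit it and simulate promoter strengths within the range that passed these checks.

Do not rely on trimming four bases from the sgRNA spacer, which does not restore activation when both guides control one gene. Extra dCas9 is predicted to help only partly, and high levels are toxic.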